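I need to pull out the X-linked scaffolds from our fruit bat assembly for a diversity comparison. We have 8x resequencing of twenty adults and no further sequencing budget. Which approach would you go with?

I'd compare male and female read depth in the data you already have. Provided both sexes are represented, 8x is ample.

Map all twenty, remove duplicates and run mosdepth in 50 to 100 kb windows with mapping quality of at least 30, excluding repeat-rich windows. Normalise each animal to its median depth, then divide the female mean by the male mean. Autosomes should sit near 1, X near 2 and Y usually below 0.3, though mismapped reads can push it higher. An X cutoff around 1.6 is a reasonable start, adjusted to your histogram. Inspect the windows along each scaffold, since a step suggests a misjoin or the pseudoautosomal boundary. A male assembly can hide Y sequence inside X or autosomal scaffolds, so mask candidate Y blocks, which PCR in both sexes can confirm. If sexes weren't recorded, the animals will split into two depth groups on the X scaffolds.

Cross-check by aligning to a chromosome-level bat X, such as that of Rousettus aegyptiacus. X gene content is well conserved, so this is also your best fallback if all twenty are female. If all are male, combine it with looking for half-depth scaffolds, which can be X or Y. If yours is a phyllostomid such as Carollia or Artibeus, trust depth over synteny because they carry X-autosome fusions.

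For the diversity comparison, exclude the pseudoautosomal region, as defined by your own depth profile, and short, ambiguous scaffolds. Males have only about 4x on the X, so call them as haploid with separate depth filters, or use females alone for both X and autosomes with genotype likelihoods in ANGSD.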